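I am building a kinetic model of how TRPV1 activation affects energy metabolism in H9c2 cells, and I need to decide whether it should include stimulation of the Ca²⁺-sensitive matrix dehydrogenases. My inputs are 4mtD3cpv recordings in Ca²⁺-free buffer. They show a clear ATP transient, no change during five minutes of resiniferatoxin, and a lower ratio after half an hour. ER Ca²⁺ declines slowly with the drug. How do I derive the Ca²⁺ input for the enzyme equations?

The usual approach converts the FRET ratio to concentration and feeds it into the model, but that treats an undetected rise as zero. Your model could then exclude early enzyme stimulation purely because of the sensor.

Matrix Ca²⁺, C, reflects uptake minus efflux. SERCA reclaims much of a slow leak, so C may stay near 0.1 µM, well below an ATP peak. A probe reports it through occupancy, θ = Cⁿ/(Kdⁿ + Cⁿ), where n is the Hill coefficient.

Suppose C rises from 0.10 to 0.13 µM and n is 1. Occupancy increases by about 0.035 for 4mtD3cpv (Kd near 0.6 µM) and 0.065 for mito-R-GECO1 (near 0.14 µM). For the latter, F = Fmin + (Fmax − Fmin)θ, so a wide dynamic range further helps detection. Obtain your input as follows.

1. Express mito-R-GECO1 for 48 hours. Set the resiniferatoxin dose from ER release, allowing for as much as 10 µM.
2. Acquire red fluorescence at 5-second intervals at room temperature, with no added Ca²⁺ and 1 mM EGTA. Capture baseline, several minutes of agonist and a closing check with 1 µM ionomycin.
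3. Remove background, calculate each cell's (F − F₀)/F₀ from its baseline F₀, and compare with time-matched vehicle. Note the fraction responding.
4. Run 100 µM ATP separately, monitor matrix pH, and test specificity with knockdown and 10 µM 5′-iodoresiniferatoxin, given alone and before agonist.
5. If you need concentrations, calibrate Fmin and Fmax in Ca²⁺-free and saturating conditions. Then use C = Kd[(F − Fmin)/(Fmax − F)]^(1/n).
6. Model the late phase separately. By 30 minutes, reduced ER–mitochondria contact can accompany a fall in C, and interpolating to that point would erase the early rise.

Include an early Ca²⁺ input if the rise survives these controls, then test enzyme activation directly. The sensor advantage has had little validation and reported Kd values differ, so check whether your prediction holds across plausible values.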